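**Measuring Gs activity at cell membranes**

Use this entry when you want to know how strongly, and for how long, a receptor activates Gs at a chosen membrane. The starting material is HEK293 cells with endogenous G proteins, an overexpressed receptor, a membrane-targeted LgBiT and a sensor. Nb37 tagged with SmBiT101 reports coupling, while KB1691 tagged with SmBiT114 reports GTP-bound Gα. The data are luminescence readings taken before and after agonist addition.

The usual approach assigns the whole agonist response to Gs, but both sensors also respond to Gq/11 activation. This inflates the result for receptors that engage both families, including VIPR1 and A2B. Vehicle and receptor-free wells cannot expose the error.

1. About 24 hours after transfection, wash, lift and pellet the cells at 500 × g for 3 minutes to remove the medium.
2. Resuspend in 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂. Include 5 µM coelenterazine-h as the luciferase substrate.
3. **Treat half with 1 µM YM-254890 and half with 0.1% DMSO.** This step matters most, because inhibiting Gq/11 leaves the Gs response.
4. Dispense 100 µL per well into white plates and allow 30 minutes at 37°C for the drug to act. **Do not wash it out**, since the block must last throughout the read.
5. Read every 30 seconds for 5 minutes to establish each well's mean baseline, L₀.
6. Add agonist or vehicle to wells from both halves, so each has its own drift control. Record luminescence, L, for 30 minutes.
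7. Calculate ΔLum = mean(L/L₀, agonist) − mean(L/L₀, vehicle) for each half. **Report the inhibitor value as Gs.** DMSO minus inhibitor only estimates Gq/11, because the pathways may interact.
8. Compare entire traces before integrating, because the brief Gq/11 response at the plasma membrane particularly distorts early windows.
9. Repeat for every receptor and compartment, because the share varies. Omit the inhibitor only where the traces match.
10. Verify the assignment, since the evidence covers only two overexpressed receptors in HEK293 cells at high agonist concentrations. The drug should abolish residual responses in Gαs/Gαolf double knockouts and do nothing in Gαq/Gα11 double knockouts. A p63RhoGEF sensor can confirm Gq/11 activation and blockade. A cAMP response cannot establish sensor specificity.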